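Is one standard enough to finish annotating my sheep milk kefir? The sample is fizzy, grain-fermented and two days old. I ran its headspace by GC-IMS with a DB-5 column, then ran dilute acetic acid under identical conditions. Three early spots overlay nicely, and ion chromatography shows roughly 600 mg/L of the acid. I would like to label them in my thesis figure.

Labelling now could credit acetic acid with spots belonging to ethyl acetate and diacetyl. Together they can mimic its pattern on 5%-phenyl columns, while the acid can stay undetected at 700 mg/L. Labs disagree on this overlap, so compare all three standards yourself.

Crucially, also measure a similar ferment with little yeast and equal or greater acetic acid content. If the spots vanish, tentatively rename those matching the aroma standards and quote ion chromatography for the acid. To separate overlapping diacetyl, try heating the drift tube to about 120 °C, if allowed, or use a polar column.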